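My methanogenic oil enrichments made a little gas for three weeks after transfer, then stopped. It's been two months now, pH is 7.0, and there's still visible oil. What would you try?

I'd keep them incubating and add more inoculum to a couple of bottles. The early gas probably came from easily degraded material carried over in the transfer, and the oil degraders haven't built up yet. Lags of many months are normal for these cultures, and visible oil doesn't tell you whether the degradable fraction is being used.

First measure headspace methane by GC, against an oil-free control if you have one, since pressure alone can miss slow production or a leaking stopper. If methane is still rising, just wait. If it's flat, split a culture anaerobically into small subcultures, leave one unamended, and test these causes:

- Too few degraders is the likeliest. Add 20 to 50% by volume of active parent culture, including solids and the oil interface, because much of the biomass is attached.
- The methanogens may have stalled. Give one subculture 2 mM acetate and another H2/CO2. Methane within two to three weeks puts the bottleneck upstream, at oil degradation. No response, or accumulated acetate, calls for reinoculating into fresh, reduced medium. Pink resazurin means you should replace the stopper and re-reduce first.
- The oil may be inhibitory or poorly accessible. Light fractions can be toxic, while heavily weathered oil has few easy alkanes left. Try about 0.1 mL oil per 100 mL, coated on sterile sand, alongside a bottle with hexadecane if the parent degraded alkanes.
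- The medium may be missing something that the original sediment supplied. Replenish ammonium, phosphate, vitamins and trace metals, including nickel and cobalt, and match the parent's salinity. Check sulfate too, as it can divert electrons away from methane.

Keep the bottles static, dark and at the parent's temperature, and measure monthly. If nothing moves in another four to six months, restart from the parent or original sediment. For future transfers, carry over at least 20% with solids while methane is still rising, and always keep the parent bottle.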